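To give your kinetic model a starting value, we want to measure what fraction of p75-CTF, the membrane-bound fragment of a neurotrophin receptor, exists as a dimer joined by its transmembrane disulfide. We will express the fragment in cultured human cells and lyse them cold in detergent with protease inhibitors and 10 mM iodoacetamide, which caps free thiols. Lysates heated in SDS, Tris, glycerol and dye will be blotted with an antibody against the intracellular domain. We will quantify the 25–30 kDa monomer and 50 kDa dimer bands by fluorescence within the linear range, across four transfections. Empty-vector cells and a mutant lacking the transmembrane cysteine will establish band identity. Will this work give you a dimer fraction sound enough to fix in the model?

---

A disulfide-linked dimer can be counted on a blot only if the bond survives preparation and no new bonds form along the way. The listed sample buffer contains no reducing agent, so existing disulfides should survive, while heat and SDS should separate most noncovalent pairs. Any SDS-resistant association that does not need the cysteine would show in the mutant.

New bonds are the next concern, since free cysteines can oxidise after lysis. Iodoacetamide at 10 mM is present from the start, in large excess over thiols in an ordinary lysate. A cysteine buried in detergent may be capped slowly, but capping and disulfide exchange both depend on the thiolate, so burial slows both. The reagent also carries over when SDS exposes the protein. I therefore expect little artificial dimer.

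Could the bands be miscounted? Each chain carries one epitope, so fluorescence should track chain number. Yet only two regions of the lane will be measured, and their ratio misleads if either species is selectively stranded outside them. Nothing in the recipe tells me whether that happens. It took experiments on p75-CTF to suggest that omitting reductant can spread it into a smear and deplete the monomer band, with iodoacetamide offering no guarantee. Trapping in aggregates is a plausible but unproven explanation. The denominator would shrink, making dimer look more prevalent, and linear detection would not repair that.

My answer is therefore no, as the plan stands. Compare aliquots of one lysate in 0%, 1% and 5% β-mercaptoethanol in well-separated lanes, inspecting each from top to bottom. I expect 1% to recover monomer and preserve dimer, but that figure rests on slender evidence, so lower it if the dimer vanishes. Then prepare every transfection identically at the chosen concentration. I am reasonably confident in such ratios as relative measures, but would still fit the absolute fraction as a free parameter.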